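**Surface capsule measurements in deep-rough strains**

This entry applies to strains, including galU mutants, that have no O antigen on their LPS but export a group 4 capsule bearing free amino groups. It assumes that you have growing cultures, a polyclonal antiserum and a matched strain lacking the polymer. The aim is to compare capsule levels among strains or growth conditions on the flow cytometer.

Fix these cells in dilute formalin before they are washed or stained. Keeping them alive to protect epitopes risks losing much of the capsule signal, which later fixation cannot restore.

1. Harvest at OD600 0.5 with a single gentle spin, because extra handling probably dislodges capsule.
2. Adjust to 2 × 10^7 cells/mL in PBS containing 0.5% formalin. Omit Tris, glycine and BSA, as they deplete the aldehyde.
3. Shake overnight at room temperature. The polymer's amino groups are thought to form cross-links that retain it, while polyclonal antibodies can still bind.
4. Wash to remove fixative, then use titrated primary and fluorescent secondary for one hour each in the cold, washing after both to clear unbound antibody.
5. Post-fix for 20 minutes on ice in 4% formalin to preserve the labeling. Acquire, and subtract the secondary-only mean to remove background.
6. Validate each new strain against live aliquots, with polymer-negative and preimmune controls, because experience extends to only one polymer. Reduce the fixation time if it weakens staining, and recheck before substituting a monoclonal, whose epitope may be more vulnerable.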